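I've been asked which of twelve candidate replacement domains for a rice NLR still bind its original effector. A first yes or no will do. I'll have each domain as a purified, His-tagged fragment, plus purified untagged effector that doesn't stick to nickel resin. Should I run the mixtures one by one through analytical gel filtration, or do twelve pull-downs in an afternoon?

Resin background is the usual complaint about pull-downs, but this effector doesn't give any. I pause instead at using a band to credit one particular contact, since any other way of holding the partner would produce the same band. With a full-length chimera, the original effector can come down through the rest of the receptor, without binding the replacement domain or activating anything. That calls for a domain-deleted control and a cell-death assay.

But it requires the rest of the receptor to be there. My tubes will contain just domain and effector, with no flanking domains and no plant proteins to bridge them. I'll do the pull-downs, using equal amounts of each domain and running inputs beside eluates, and read an effector band as binding to that domain.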